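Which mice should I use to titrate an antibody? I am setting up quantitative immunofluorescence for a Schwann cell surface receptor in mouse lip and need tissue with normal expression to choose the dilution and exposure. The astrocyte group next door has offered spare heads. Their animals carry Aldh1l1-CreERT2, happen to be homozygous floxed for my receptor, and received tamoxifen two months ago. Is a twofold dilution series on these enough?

The series is fine, but ask for their tamoxifen-treated Cre-negative littermates. Aldh1l1-CreERT2 can reach peripheral nerves. In tongue, Aldh1l1 is found in S100-positive Schwann cells, and this driver can reduce nerve staining for a floxed protein. If the same happens in lip, you would be optimizing on a partial knockout and might choose settings that saturate normal samples.

Lip is an extrapolation, since the evidence comes from one protein in tongue and from colocalization in tumor-bearing tissue. If you want to use the Cre-positive heads, test them first:

1. Co-stain lip for Aldh1l1 and S100. If the mice carry a Cre reporter, score it in SOX10-positive nerve cells, because endogenous Aldh1l1 does not prove transgene activity.
2. Locate bundles by neurofilament, so that you include any lacking receptor.
3. Subtract background, measure receptor within the glial area, and compare genotypes using one mean per animal.

Should they look alike, confirm that induction worked in brain and test nerve DNA for recombination before calling the tissue normal.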